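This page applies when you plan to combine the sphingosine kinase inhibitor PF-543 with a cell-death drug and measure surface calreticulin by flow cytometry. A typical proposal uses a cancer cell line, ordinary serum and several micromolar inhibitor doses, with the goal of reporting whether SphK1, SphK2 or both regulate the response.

Reporting "both" from micromolar doses, which inhibit both enzymes, can overlook that one suffices. In DLD-1 cells in delipidated serum, 100 nM increases calreticulin induced by ABT-263 and AZD-5991 by roughly 40%, probably through SphK1 only.

1. Test 100 nM in your system, because it is SphK1-selective.
2. Use ordinary and delipidated serum, since delipidation's necessity is unresolved.
3. Divide by the death-drug-only signal within each serum, to isolate enhancement.
4. Knock down each isoform, because losing the target should mimic PF-543 and leave it little further effect. Report the isoform that passes.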